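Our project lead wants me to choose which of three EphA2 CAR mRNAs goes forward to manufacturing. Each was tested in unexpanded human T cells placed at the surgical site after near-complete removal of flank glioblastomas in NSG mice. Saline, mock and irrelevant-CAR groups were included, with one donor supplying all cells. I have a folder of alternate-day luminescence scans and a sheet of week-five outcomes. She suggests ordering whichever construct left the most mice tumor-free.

Before recommending a purchase, I need a ranking that reflects the receptors. Unexpanded T cells without any CAR can eliminate roughly 80–100% of such small remnants, so the week-five winner could easily be chosen by chance.

The scans should be more informative, because mRNA CARs act during about days 2–8 and background regression tends to follow. Before opening the group results, I will commit to that window. For each mouse, I will subtract postoperative log signal from each later log signal through day 8 and average those changes. After checking that starting burdens were comparable, I will rank the constructs by their advantage over mock, with confidence intervals. A candidate must also beat the irrelevant CAR. Beating saline is insufficient.

My choice will be provisional, since this endpoint was not planned and its timing has only limited support, from two doses of expanded cells. Before we order, I want to pilot another donor for CAR duration and mock regression, then confirm the leader with early burden as the primary endpoint, perhaps expanding the cells for five days to reduce background clearance.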